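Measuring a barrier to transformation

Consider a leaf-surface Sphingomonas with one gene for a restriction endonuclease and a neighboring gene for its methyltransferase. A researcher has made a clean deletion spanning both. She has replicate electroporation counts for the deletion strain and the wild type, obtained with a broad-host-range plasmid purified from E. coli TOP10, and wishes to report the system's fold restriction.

Transformants arise from the plasmid molecules that survive every nuclease the recipient expresses. Because methylation influences transcription, deleting a methyltransferase can awaken a Type IV nuclease that attacks methylated plasmid. The deletion strain then has a barrier the wild type lacks, and comparing them understates restriction. The prevalence of this effect is unknown, so test for it directly.

First, construct a strain in which only the endonuclease is inactive. Fold restriction is its transformants per microgram divided by the wild type's, using plasmid with unprotected sites. Obtain confidence limits from log efficiencies.

Next, transform all three strains with plasmid purified from E. coli, the wild type and the full deletion. Wild-type plasmid should bring the ratio close to one. If the full deletion strongly favors its own plasmid over the wild type's, suspect a second nuclease.

Finally, grow competent cells of the full deletion with either a methyltransferase construct or empty vector. Improvement confined to methylated plasmid supports repression of that nuclease.

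If the two mutants match across all sources, the original comparison can be reported.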